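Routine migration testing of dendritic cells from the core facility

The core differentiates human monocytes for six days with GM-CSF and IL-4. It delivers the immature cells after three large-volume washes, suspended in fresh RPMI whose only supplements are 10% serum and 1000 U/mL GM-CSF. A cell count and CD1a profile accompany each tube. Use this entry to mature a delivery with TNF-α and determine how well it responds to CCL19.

1. Add TNF-α to 20 ng/mL directly in the supplied medium. Residual IL-4 suppresses CCR7 when TNF-α goes into unwashed differentiation cultures, but the core has already washed these cells and replaced their medium. Further spins would only lose cells.
2. Culture for 48 hours with no other additions, so that CCR7 has time to rise.
3. Measure migration across 8 µm pores toward 500 ng/mL CCL19 for five hours. Subtract migration toward medium alone, because some cells cross without any chemokine.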